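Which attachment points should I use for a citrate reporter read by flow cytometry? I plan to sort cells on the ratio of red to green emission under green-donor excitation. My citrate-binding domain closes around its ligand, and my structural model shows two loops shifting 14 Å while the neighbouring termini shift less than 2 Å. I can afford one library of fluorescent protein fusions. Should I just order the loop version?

Your cytometer's ratio arises from energy transfer, which depends on fluorophore angle as well as distance. Nearly stationary termini can therefore work, probably through reorientation, while two whole proteins in loops may stop the domain folding or closing. I would order terminal fusions with short linkers, crossing all available native and circularly permuted greens and reds. Measure each at low and high citrate, and confirm with spectra that the peaks change in opposite directions, either way round. This preference rests on few comparisons, so try loops if nothing responds.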